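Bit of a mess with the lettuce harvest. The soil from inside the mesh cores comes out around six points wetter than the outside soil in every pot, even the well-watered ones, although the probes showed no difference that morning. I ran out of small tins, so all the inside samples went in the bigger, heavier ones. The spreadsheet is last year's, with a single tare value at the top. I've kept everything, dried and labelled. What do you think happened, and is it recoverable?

The single tare is my first suspect, and it should be fully recoverable, but check the direction of the error before trusting that explanation. With the usual formula, water content is (wet minus dry) divided by (dry minus tare), with both weighings made in the tin. An unrecorded heavier tin inflates the dry soil mass, making the inside samples look drier. For example, 5 g of water in 20 g of soil is 25%, but 6 g of extra tin turns that into 19%.

Since yours look wetter, look at how the sheet works. You would get your result if the wet weights included the tin but the dry soil was weighed without it, because the extra metal would count as water. You would also get it if the column actually reports dry matter, or if inside and outside are swapped. If the sheet divides water lost by a fixed volume, bigger samples in the bigger tins would do it too.

Leave the original sheet untouched. Dry the samples again overnight at 105 °C, cool them in a desiccator and weigh each in its tin. Then tip the soil into a labelled bag, brush the tin clean and weigh it empty. Recalculate using the original wet weights and each tin's own tare. Doing three inside and outside pairs by hand first will show what went wrong. If samples have been separated from their tins, use the mean of about ten tins of each size, provided they vary little.

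If the formula was standard, the correction will widen the gap, and it may well be real. Cores that exclude roots can stay wetter because mesh slows water movement, although I would expect less of that in well-watered pots. In that case, check whether the probes were actually sensing soil inside the small cores, and whether both samples came from the same depth and sat open equally long before weighing.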